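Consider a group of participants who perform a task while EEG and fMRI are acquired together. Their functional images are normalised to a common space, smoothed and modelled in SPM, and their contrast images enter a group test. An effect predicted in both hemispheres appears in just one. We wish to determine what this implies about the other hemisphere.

Write participant i's intensity at a voxel as Yᵢ(t) ≈ aᵢS(t) + noise, where S is the unattenuated signal. The factor aᵢ is normally 1, but can be smaller near EEG equipment, probably because of the cables.

By default, SPM retains the voxel only if Yᵢ(t) > 0.8gᵢ(t) for every volume, where gᵢ is the global mean. A sufficiently small aᵢ therefore excludes real cortex. The group mask is the intersection of individual masks, so one exclusion leaves the voxel untested. Neither relaxing significance nor averaging existing contrast images can supply the missing estimate.

It follows that coverage comes first. Overlay all individual masks and the group mask on the anatomy, compute the included fraction of each region of interest, and compare holes with dark areas in the mean images and with the cable route. If coverage and intensity are intact, no correction is needed.

If excluded cortex retains signal, take each participant's normalised, smoothed temporal mean, Mᵢ. Assuming a similar underlying baseline B across people, Mᵢ ≈ aᵢB. Averaging across participants gives G ≈ āB, where ā is the average factor. Hence:

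Cᵢ = G / Mᵢ ≈ ā / aᵢ.

Guard against near-zero denominators, multiply every smoothed volume by Cᵢ, refit the first-level and group models, and confirm coverage.

The algebra exposes two limits. First, aᵢ becomes ā, so shared attenuation persists. If holes remain, lower the intensity threshold and provide an explicit brain mask. Second, Cᵢ multiplies noise too, so effect estimates change while temporal signal-to-noise ratio does not. Compare that ratio across hemispheres before directly testing homologous regions with matched coverage.

Empirical support is limited, and rescaling is not known to outperform changing the mask. Regress your participants' estimates on regional attenuation, 1 − Mᵢ / G. A relationship suggests residual artefact, whereas its absence in a small sample is weak reassurance. Without usable signal, report the region as not assessable.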